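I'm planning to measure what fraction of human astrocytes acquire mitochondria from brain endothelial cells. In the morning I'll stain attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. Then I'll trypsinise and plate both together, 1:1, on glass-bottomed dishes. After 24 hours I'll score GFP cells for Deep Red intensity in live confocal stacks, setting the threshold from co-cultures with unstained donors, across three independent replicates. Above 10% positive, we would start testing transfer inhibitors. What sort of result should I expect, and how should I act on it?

The measured quantity is Deep Red fluorescence in GFP cells, so its meaning depends on whether dye can arrive without mitochondria. Confocal stacks should largely separate astrocytes from overlying endothelial processes, GFP is spectrally well separated from Deep Red, and unstained-donor co-cultures account for autofluorescence. Three rinses, an hour in fresh medium and trypsinisation should remove most dye left in solution.

The donors themselves, however, remain a reservoir. MitoTracker Deep Red is a membrane-permeant cation that accumulates according to membrane potential. Although it can react with thiols, not all of it becomes covalently bound. The remainder can leave over 24 hours and be concentrated by the astrocytes' own polarised mitochondria, particularly when donors are adjacent and equally numerous. The resulting signal would be intracellular and mitochondrial in shape, just like the intended one.

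A threshold set with unstained donors cannot account for this, and even a small share of a bright donor's dye could exceed far-red autofluorescence. Three replicates would simply reproduce the leak. The likely result is therefore well above 10% positive, possibly most astrocytes, whether or not many organelles move. Inhibitors could compound the error, since anything that alters membrane potential or cell contact could reduce dye uptake and appear to block transfer.

The risk of a false positive is too high for this assay to trigger inhibitor testing. The donors should instead express a mitochondrially targeted fluorescent protein, such as matrix-targeted mCherry, with astrocytes scored for labelled organelles lying within the GFP volume in three dimensions. The positive fraction will probably be considerably lower, and inhibitor work should begin only if that fraction exceeds 10%.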